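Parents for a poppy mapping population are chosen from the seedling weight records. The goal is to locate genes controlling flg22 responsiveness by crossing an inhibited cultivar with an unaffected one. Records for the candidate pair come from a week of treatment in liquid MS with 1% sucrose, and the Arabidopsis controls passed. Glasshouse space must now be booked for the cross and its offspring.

The records come from 1% sucrose, which can make a responsive poppy look unaffected while Arabidopsis still passes.

1. Postpone crossing, because both parents may respond equally.
2. Retest both with water and 5 µM flg22 in sucrose-free medium. Include 1% sucrose alongside, matching MS strength and replacement, because the sugar effect is not firmly established.
3. Proceed if the contrast repeats without sucrose, and score offspring in that medium. Otherwise, record it as medium-dependent and seek other parents, since this cross could map a response to culture conditions.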